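To find out whether two bacterial shell proteins assemble together, you tag both, capture one and look for the other. With CcmK3 and CcmK4, tagging both C-termini understates the partnership. CcmK4 tagged there probably gets cleaved, and same-end tagging carries an unexplained penalty. Moving its tag to the N-terminus helps.

So what you observe belongs to protein and tag together, and you must vary the tag to separate them. Now let's try some worms.

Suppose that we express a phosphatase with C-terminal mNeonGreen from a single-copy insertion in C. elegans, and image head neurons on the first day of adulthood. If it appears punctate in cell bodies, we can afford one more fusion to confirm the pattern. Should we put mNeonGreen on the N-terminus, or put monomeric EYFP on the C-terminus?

Again one construct speaks for the native protein, and its appendage may be changing what sticks to what. Our fluorophore matches the purification tags, and puncta match the association signal, though here the likely error is a false positive. But don't borrow the remedy. Relocation helps when position is the trouble, whereas a self-clustering tag takes its habit along.

And mNeonGreen, monomeric in a tube, forms largely immobile foci in these cell bodies with no partner at all, strongly when overexpressed and faintly at single copy. Monomeric EYFP stays diffuse. So build the EYFP fusion, confirming A206K and matching expression. Also image the tag alone under matching conditions. Believe puncta that survive the swap, are missing from that control, and agree with a compartment marker.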